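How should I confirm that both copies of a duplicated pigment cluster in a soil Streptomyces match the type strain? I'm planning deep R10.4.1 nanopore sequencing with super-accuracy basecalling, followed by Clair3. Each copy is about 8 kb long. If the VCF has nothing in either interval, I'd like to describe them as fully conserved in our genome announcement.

You need more than an empty VCF. Clair3 misses real SNPs in a long, variant-dense repeat pair in E. coli, and your duplication might behave similarly. For each copy, count bases using only primary alignments reaching well into unique neighbouring DNA, which identifies their source. If plenty cover every position and match as cleanly as single-copy reads, write "fully conserved". If they disagree, are mixed or are scarce, try Medaka with your basecaller's model (it recovers the E. coli variants) or assemble through both flanks, and write "unresolved" until you have settled that copy.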